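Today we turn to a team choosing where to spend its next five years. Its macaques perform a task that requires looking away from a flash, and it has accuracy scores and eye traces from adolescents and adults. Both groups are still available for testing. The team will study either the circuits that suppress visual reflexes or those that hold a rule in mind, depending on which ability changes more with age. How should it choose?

Those scores cannot decide, because each mixes reflexes, forgotten rules and response speed. Let fixation offset release the eyes, often 100–200 ms before the flash, and retain even the quickest saccades. Now graph each monkey's accuracy against time from flash to saccade. Expect a trough near 100 ms.

A shallower trough or earlier return to 75% in adults favors studying suppression. A higher plateau, measured where each group levels off, favors rule maintenance. Both may change. Evidence across laboratories is mixed, so check the pattern animal by animal before committing.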